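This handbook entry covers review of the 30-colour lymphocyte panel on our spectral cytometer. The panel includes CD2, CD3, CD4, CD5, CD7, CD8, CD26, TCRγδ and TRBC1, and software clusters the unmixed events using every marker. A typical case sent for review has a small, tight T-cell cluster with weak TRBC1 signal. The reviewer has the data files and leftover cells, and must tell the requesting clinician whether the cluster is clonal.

Treat the cluster as indeterminate until restriction is demonstrated. Panels containing TRBC1 without TRBC2 commonly yield spurious dim subsets among CD4+ and CD8+ cells, including in people without T-cell malignancy. The mechanism is unknown, and some such subsets may still contain clones.

1. Remove γδ cells, because this assay cannot assess them.
2. Redefine the population using the other T-cell markers, leaving TRBC1 out of the clustering. Software that groups cells by TRBC1 intensity produces groups with uniform TRBC1, so citing that uniformity is circular.
3. Stain leftover cells for TRBC1 and TRBC2 in the same tube, keeping the gating markers. This step matters most, because it shows directly which isoform the cells carry. Even a true clone with weak TRBC1 signal often expresses TRBC2.
4. Acquire at least 200 events in the gate, since smaller counts give unstable ratios, and plot one isoform against the other.
5. Confirm that background T-cells form two clear populations, which shows that both reagents worked. Expect TRBC2-to-TRBC1 ratios near 1.3 for CD4+ cells and 1.8 for CD8+ cells.
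6. Divide the gate's TRBC2-positive events by its TRBC1-positive events. Values below 0.18 or above 5.7 indicate restriction, because one isoform then exceeds 85%. The evidence for these cutoffs is limited, so verify them with controls on this instrument.
7. Repeat with cytoplasmic staining if surface CD3 or TRBC remains weak or absent, because the receptor may be detectable inside the cell. Record absence of both isoforms as aberrant loss.
8. If TRBC2 is unavailable, give the subset's percentage of lymphocytes, call it possibly artefactual and indeterminate, and recommend dual staining. Forcing it into positive or negative counts can mimic restriction. Vβ analysis or TCR gene rearrangement testing can be used when clinically warranted.
9. Use "T-cell clone of uncertain significance" only after showing restriction, because the term asserts clonality. Such clones are usually small and CD8+, but phenotype and clinical context must distinguish them from neoplasia.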